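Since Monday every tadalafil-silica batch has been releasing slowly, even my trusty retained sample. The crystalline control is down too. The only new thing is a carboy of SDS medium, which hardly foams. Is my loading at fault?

Almost certainly not. Loading can't affect your crystalline control, so suspect the new medium. Poor foaming suggests too little SDS, and tadalafil dissolution depends strongly on its concentration.

1. A weighing or dilution error, or incomplete mixing, is likeliest. Check the preparation record, remembering that 0.5% w/v is 5 g/L, and shake equal volumes of carboy and fresh medium to compare foam.
2. The SDS may have precipitated through cold storage or contact with potassium salts. Look for haze or sediment. Warming and mixing reverses cold precipitation, while potassium buffers should be replaced with sodium ones if your method allows.
3. The SDS could be a different grade or degraded, or the carboy could contain antifoam residue. Use a known good lot and clean glassware.

Make a fresh batch of medium yourself, degassing the water before adding SDS, and run the crystalline control and retained sample in both media side by side. If the fresh medium restores their usual profiles, discard the carboy's contents and retest everything measured since Monday. If both stay slow, try another SDS lot, then check bath temperature, paddle speed, filters and a fresh analytical standard.

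Keep the batches and leave your loading procedure alone in the meantime, as they are probably fine.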